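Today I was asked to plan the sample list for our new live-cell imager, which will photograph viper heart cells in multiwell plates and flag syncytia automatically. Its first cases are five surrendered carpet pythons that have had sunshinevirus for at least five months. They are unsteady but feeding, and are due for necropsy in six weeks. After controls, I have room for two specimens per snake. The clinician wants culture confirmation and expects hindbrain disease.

A better camera cannot help if I load material without infectious virus, and brain is probably such material by now, however bad its lesions. I need to start weekly oral-cloacal swabs while the snakes are alive, freeze portions, and let qPCR pick each animal's richest sample. That fluid gets the first well, clarified and filtered at 0.45 µm, with antibacterial and antifungal cover. Clarified homogenate of pooled liver and kidney gets the second. Since this preference has only modest support, I will confirm by supernatant qPCR and track which source works.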